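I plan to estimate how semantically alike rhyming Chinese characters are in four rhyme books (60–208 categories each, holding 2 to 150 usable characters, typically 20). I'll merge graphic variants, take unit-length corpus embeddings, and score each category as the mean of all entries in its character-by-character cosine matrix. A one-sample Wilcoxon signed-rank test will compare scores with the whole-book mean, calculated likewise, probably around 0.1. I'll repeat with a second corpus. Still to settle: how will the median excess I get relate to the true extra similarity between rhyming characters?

Unequal category sizes do not by themselves bias an average over distinct pairs: under random grouping, its expectation equals the whole-book pair average at every size. Here, however, the score averages all matrix entries, including the diagonal, where each character has a cosine of exactly 1 with itself.

For n characters with mean distinct-pair similarity r, the score is r + (1 − r)/n. With r near 0.1, the added term is 0.45 for two characters, 0.045 for twenty and 0.006 for 150. The whole-book mean contains the same term, but with thousands of characters it is below roughly 0.001, so subtraction removes almost none of the bias.

A typical category with no extra similarity would therefore score about 0.145 against a baseline of 0.1. That is large enough to rival or exceed a plausible real effect. Because it pushes every category upward, the Wilcoxon test will probably be highly significant even for random groupings. A second corpus will reproduce the artefact, and books with smaller categories will appear more coherent.

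The median excess will thus overstate the true extra similarity by roughly 0.045, being approximately 0.045 plus 0.95 times the true excess at the typical size. Exclude the diagonal from both category and whole-book means, or convert each existing score s to (ns − 1)/(n − 1). Then compare the corrected median with shuffles of characters among categories that preserve their sizes, which also accommodates the skewed scores of very small categories.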